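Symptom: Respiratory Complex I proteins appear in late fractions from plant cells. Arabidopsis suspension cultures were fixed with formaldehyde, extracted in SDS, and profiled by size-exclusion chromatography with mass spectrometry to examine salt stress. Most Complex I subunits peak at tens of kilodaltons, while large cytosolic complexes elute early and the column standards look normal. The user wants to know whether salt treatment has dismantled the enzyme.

Likely cause: The subunits were insufficiently crosslinked, and SDS released them. Even heavy fixation can fail for complexes facing the mitochondrial matrix, so intact cytosolic complexes offer no assurance. Support for this is slim and comes from human cells, so verify it in plants.

Action: Validate fixation separately for each compartment you interpret. Run untreated cells both ways, fixed in SDS and unfixed under native conditions. If Complex I is large natively but its subunits elute at their individual masses in SDS, attribute the breakup to preparation and assess salt stress natively.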